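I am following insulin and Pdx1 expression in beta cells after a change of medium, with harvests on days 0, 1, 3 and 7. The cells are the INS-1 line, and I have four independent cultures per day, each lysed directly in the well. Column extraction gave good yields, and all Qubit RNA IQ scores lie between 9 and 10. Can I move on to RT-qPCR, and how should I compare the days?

Most people would accept these yields and scores and start making cDNA, and here that is the right choice.

A reassuring IQ score can mislead in RNase-rich material, such as pancreas or fresh islets carrying acinar cells. Limited evidence indicates that such RNA can score acceptably while having a low electrophoretic RNA integrity number (RIN) and amplifying poorly. Neonatal pig islets from culture days 0 and 1, for example, should be presumed to have a RIN of about 2 to 3 until tested. Your cells are a line grown without acinar tissue, so that source of RNase is absent at every harvest. You can proceed as usual.

1. Treat the RNA with DNase if your extraction did not include it, and measure the concentration.
2. Reverse transcribe the same mass from every sample with one master mix, including controls without reverse transcriptase.
3. Run a dilution series for each primer pair. Look for an efficiency of about 90 to 110 percent and a single product.
4. Amplify both targets and at least two reference genes in technical replicates, with no-template controls. Balance the days across plates.
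5. Confirm that the reference genes stay steady after the medium change.
6. For each culture, subtract the mean reference Ct from the target Ct to get ΔCt. Subtract the mean day 0 ΔCt to get ΔΔCt. With efficiencies near 100 percent, the fold change is 2^(−ΔΔCt).
7. Do the statistics on ΔCt values, counting independent cultures as the replicates.

Keep all four time points, with day 0 as the baseline. In your methods, say that RNA quality was assessed by IQ and that integrity was not confirmed by electrophoresis.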